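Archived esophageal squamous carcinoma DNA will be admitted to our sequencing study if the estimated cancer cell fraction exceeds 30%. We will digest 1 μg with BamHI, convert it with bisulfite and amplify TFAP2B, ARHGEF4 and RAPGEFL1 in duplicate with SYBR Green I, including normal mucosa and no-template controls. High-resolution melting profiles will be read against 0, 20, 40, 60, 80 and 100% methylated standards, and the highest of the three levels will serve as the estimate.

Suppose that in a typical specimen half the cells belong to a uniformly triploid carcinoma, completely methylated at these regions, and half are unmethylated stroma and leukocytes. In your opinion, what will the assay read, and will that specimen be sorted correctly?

Melting analysis against these standards estimates the proportion of template molecules that were methylated, so each cell contributes according to its number of copies of the region. In 100 cells from this specimen, the 50 triploid cancer cells supply 150 methylated copies and the 50 diploid normal cells supply 100 unmethylated copies. The methylated fraction is therefore 150 out of 250, or 60%, at each marker.

That raises the question of whether copy number could distort the estimate enough to change admission. Triploidy adds ten percentage points to a specimen already twenty points above the threshold. A further gain to four copies would give about 67%, and a loss to two copies would give 50%. Even a single remaining copy per cancer cell would give about 33%. Because the highest marker is used, all three regions, which lie on different chromosomes, would have to suffer such severe losses just to bring the reading near the cut-off. Nothing like that applies to a uniformly triploid tumour.

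The upward bias changes the decision only for triploid specimens containing roughly 22 to 30% cancer cells, and this one is well outside that range. The spacing of the standards is also ample for distinguishing 60% from 30%.

The assay will read about 60%, modestly above the true cancer cell fraction of 50%, and the specimen will be correctly admitted.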